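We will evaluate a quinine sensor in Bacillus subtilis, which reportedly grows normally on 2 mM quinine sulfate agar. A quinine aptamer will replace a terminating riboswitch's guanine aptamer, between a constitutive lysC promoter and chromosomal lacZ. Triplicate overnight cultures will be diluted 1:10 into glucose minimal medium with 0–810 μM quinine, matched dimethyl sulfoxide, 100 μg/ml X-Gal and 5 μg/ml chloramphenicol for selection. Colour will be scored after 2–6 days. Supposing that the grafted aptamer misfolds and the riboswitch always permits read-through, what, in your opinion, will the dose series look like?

A terminating riboswitch controls expression by letting ligand binding decide whether a terminator hairpin forms ahead of the gene. If the graft always permits read-through, the constitutive promoter drives lacZ at every dose. The resulting β-galactosidase cleaves X-Gal to an insoluble blue product that accumulates over days.

Quinine could still fade the colour if it substantially inhibited growth or reporter activity. However, the top dose of 810 μM is well below the 2 mM quinine sulfate that these cells reportedly tolerate. Liquid minimal medium may be somewhat less forgiving than agar, but a 1:10 inoculum needs only about three doublings to regain its density, and 2–6 days allows a slightly slower culture to catch up in colour. Quinine is not a galactoside, so there is no particular reason to expect competition with X-Gal. Solvent and chloramphenicol are the same throughout.

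I would expect all the cultures to turn a similar blue from 0 to 810 μM, deepening with time and showing no convincing dose response.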